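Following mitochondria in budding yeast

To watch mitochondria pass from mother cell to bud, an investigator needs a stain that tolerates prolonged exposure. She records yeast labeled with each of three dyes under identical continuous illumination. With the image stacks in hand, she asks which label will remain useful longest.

Brightness should be measured within mitochondria, using a mask automatically rethresholded for every frame. Illumination can drive dye into the endoplasmic reticulum, where its continued fluorescence inflates whole-cell readings, sometimes raises them, and may reorder the candidates. Subtract background from the mitochondrial and whole-cell means, divide each by its starting value, and plot both. Prefer the dye whose mitochondrial curve holds up longest, checking that masks exclude other structures. Score staining elsewhere and mitochondrial swelling separately. Leakage may differ in yeast, so test for it with an endoplasmic reticulum marker.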